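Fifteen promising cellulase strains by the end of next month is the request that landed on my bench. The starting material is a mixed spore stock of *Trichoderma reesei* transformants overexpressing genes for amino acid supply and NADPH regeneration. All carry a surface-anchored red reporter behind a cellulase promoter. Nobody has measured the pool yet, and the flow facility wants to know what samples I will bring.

I will bring protoplasts from well-induced mycelium. Overnight germlings would be easier, but they are probably making too little enzyme to run short of precursors, so a metabolic advantage could stay invisible. Losing the wall sounds fatal for an anchored reporter, but sufficient signal remains for sorting.

After a day on 2% glucose, I will transfer a tenth of the culture to minimal medium with 2% microcrystalline cellulose for three days. Digestion takes lysing enzymes at 10 mg/mL plus cellulase at 1 mg/mL, at 30 °C with osmotic support. The parent gets the same treatment and sets my gate. I will ask for low pressure and single-cell deposition of the brightest filtered protoplasts into glucose medium containing 1 M sorbitol.

Only about one in three will regrow, so forty-five wells is my minimum. I want more, because some bright metabolic clones may produce no extra enzyme in flasks. The best harvest time is not established, either. I will keep spare cultures shaking for a later session in case the pool shows no bright tail.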